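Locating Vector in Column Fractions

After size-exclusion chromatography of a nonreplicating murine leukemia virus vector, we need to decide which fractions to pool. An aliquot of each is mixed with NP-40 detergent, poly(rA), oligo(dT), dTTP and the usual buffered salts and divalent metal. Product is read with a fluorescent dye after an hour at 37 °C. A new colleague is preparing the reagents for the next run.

Use the standard mix as written. Millimolar ribonucleotides and IP6 matter when melittin-permeabilized particles copy their own RNA within cores. Here, detergent-released enzyme copies added poly(rA) and requires neither.

1. Assay equal volumes beside a column-buffer blank, so that fractions are comparable.
2. Include an enzyme dilution series, because saturated readings flatten the peak.
3. Stop all wells with EDTA after the same interval, since product accumulates with time, and then add dye.
4. Subtract the blank and pool the activity peak near the void volume, where particles elute.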